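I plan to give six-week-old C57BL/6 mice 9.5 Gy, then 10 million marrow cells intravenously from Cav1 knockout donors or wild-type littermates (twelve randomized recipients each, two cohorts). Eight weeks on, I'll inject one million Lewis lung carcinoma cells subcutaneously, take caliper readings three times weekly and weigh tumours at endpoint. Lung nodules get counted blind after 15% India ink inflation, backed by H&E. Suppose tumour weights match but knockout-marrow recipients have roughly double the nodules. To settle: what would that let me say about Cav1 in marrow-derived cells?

Marrow transplantation was developed for normal mouse marrow, and relies on donor stem cells homing to the bone and rebuilding the blood. If Cav1 loss impaired either step, extra nodules might reflect poor immune recovery. However, Cav1 knockouts are viable and sustain their own blood production, ten million cells is roughly ten or more times a rescuing dose, and 9.5 Gy leaves little host competition. Doubling metastasis would probably take a substantial, lasting deficit, which is unlikely after eight weeks. Blood counts and donor chimerism before inoculation would document recovery.

The method also relies on the relevant cells being replaceable. Some resident macrophages and T cells survive irradiation, but the monocytes and neutrophils recruited to metastases will be overwhelmingly donor-derived. Wild-type survivors would tend to dilute the difference rather than create it. Endothelium and fibroblasts, both rich in Cav1, remain essentially wild-type and equally irradiated in both groups.

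A doubling in both cohorts would therefore support the conclusion that Cav1 in marrow-derived cells restrains spontaneous lung metastasis in this model, without detectably changing primary tumour growth. It would not identify the responsible lineage or the step affected, whether escape, seeding or outgrowth. Lineage-specific deletion and tail-vein challenge would address those questions.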